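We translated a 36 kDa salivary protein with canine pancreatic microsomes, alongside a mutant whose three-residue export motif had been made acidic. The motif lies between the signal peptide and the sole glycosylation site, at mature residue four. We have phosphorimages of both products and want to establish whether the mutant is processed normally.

Band position reflects the polypeptide, any retained signal peptide and any glycan. Acidic residues before an intact sequon can block glycosylation despite normal cleavage, while receptor-binding wild type remains glycosylated. Changing the acceptor asparagine to glutamine removes just the glycan contribution, so make that change in both constructs and compare proteinase K-protected bands. A mutant matching both standards, 2–3 kDa below wild type, is cleaved but unglycosylated. One above its own standard carries a glycan. Results vary among mutants and labs, so confirm with Endo H, which lowers only glycosylated bands.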